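When an incidental trait feeds into a score, differences in that trait pass for differences in the property under study.

Consensus land cover scores reflect both how much vegetation is present and how well the source maps agree. Where maps conflict, every class scores modestly, so a species living there can appear to avoid nearly all habitats.

Cytokine release can likewise reflect both how provocative bacteria are and how many a macrophage eats. A weakly stimulating mutant that is eaten more readily can look as potent as its parent, probably because numbers make up the deficit.

Exercise

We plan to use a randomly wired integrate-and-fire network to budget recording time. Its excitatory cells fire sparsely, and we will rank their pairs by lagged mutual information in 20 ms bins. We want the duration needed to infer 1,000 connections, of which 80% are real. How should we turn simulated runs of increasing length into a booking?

Solution

The budget inherits whatever else the score measures, and unwanted high scorers make real cases harder to isolate. Beside map agreement and bacterial uptake, put anticorrelation: mutual information rises when a spike predicts silence. Such pairs, mostly unconnected, crowd the upper tail and force the threshold upward. We would book too much time, or decide that the target was unreachable.

No outside measurement is needed here, since the spikes reveal the sign. At each duration, remove pairs with negative lagged correlation, then correct for background and count connections at 80% precision. Removal alone can raise the yield severalfold in such networks. If delays vary, first scan lags at about 1 ms and sign each pair at its cross-correlation peak, verifying this untested combination against the known wiring. Base a provisional booking on the shortest duration that then reaches 1,000.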